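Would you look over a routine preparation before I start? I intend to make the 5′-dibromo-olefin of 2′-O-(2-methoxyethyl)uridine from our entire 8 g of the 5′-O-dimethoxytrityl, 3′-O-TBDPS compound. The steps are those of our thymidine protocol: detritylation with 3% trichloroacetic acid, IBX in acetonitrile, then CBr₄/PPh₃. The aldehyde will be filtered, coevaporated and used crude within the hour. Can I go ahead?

The usual fear is that these aldehydes deteriorate on silica or in storage, and using yours crude and at once avoids both.

What your protocol hasn't tested is a new ring substituent in a molecule with two groups that might react with each other. Substituents bias a flexible ring towards particular shapes. If the favoured shape puts those groups side by side, a side reaction absent from the original compound can take over.

Your methoxyethyl group favours a C3′-endo sugar, as 2′-O-methyl and 2′-fluoro do. Those two uridines largely fail in this sequence, giving polar material that can't be driven onward, possibly because uracil reacts with the aldehyde. I can't say that yours will do likewise, but I suspect it, and you'd be staking your whole supply.

For those two, the cure is to benzoylate N3 before the 5′-hydroxyl is freed, after which oxidation and olefination give 50–55%. Try it on 200 mg, with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine for 3–4 hours. Detritylate, verify that the imide NH is absent, and carry it forward beside an equal portion with the base left free. If I'm right, the free portion should stay mostly near the TLC baseline, while the protected one should give a mobile product with a 1:2:1 dibromide mass pattern. Commit the rest only when you've compared them.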